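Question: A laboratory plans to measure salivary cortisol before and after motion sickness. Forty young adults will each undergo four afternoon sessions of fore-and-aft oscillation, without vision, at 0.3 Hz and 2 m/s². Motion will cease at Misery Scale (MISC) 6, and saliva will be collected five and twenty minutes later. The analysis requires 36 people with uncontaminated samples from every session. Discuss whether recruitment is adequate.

Model answer: The allowance of four spare people presumes that a progressive response can be arrested at a chosen stage. An ordinal score cannot justify that presumption, because distance along it is not duration. Where late stages arrive in a rush, some subjects overshoot the intended endpoint. Here the endpoint is mild nausea, and overshooting means retching or vomiting, which can contaminate saliva with stomach contents. The plan will overestimate its yield, and the complete sets will underrepresent people who escalate abruptly.

Under this stimulus, MISC 6 affords no reliable buffer. Across four sessions, roughly a quarter of participants can be expected to retch or vomit within 30 seconds of reaching it. This is an empirical figure with no known explanation, and the true proportion could be about 7–50%. Excluding those affected would leave around 30 complete sets.

The laboratory has two options. It can retain 6 and recruit about 36/0.75 = 48 people, with approval for up to 72 should losses approach half. Consent and cleaning should then assume vomiting in up to 25% of sessions. Alternatively, if symptoms short of nausea would serve, it can stop at the first rating of 5 or higher, with changes reported instantly. That rule is untested, so it should be piloted, with observation continuing through saliva collection, before recruitment is fixed.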